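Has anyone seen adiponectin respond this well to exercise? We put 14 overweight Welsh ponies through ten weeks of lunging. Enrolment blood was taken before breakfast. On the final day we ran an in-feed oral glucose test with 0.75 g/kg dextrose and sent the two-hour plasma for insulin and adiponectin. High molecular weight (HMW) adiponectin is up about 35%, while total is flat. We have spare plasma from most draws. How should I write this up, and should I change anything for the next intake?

First, assay HMW adiponectin in plasma drawn before the dextrose on the final day, and compare that with enrolment. Your present values are not comparable. The glucose meal alone can raise HMW adiponectin by roughly 20–50% in two hours while total adiponectin barely moves, which could explain your whole result.

If you have no pre-meal plasma, resample at rest while the ponies are still in work. Choose a separate day, since nobody knows how long the rise lasts. Failing that, report that exercise and sampling effects cannot be separated.

To gauge the bias in your herd, subtract each pony's pre-meal concentration from its two-hour concentration on the same day. Run a Wilcoxon signed-rank test on those differences, and compare their size with the gain you were crediting to exercise.

For the next intake, do this:

1. Remove hay and concentrates at least three hours beforehand.
2. Immediately before offering the dextrose, collect blood for HMW adiponectin, insulin and glucose. Any HMW-to-total ratio must also come from this draw.
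3. Collect again at two hours for insulin and glucose, using a second needle or a catheter.
4. Repeat the same pre-meal conditions at every visit.

Don't rescue the current numbers with a fixed correction, because individuals vary widely and about a third may not rise at all. Adjusting for insulin status or the glucose or insulin response is unlikely to help, as these do not appear to predict the rise. Even sampling everyone at two hours can distort group comparisons, since mares tend to rise more than geldings, and ponies and lighter animals also rise more.

Low-sugar pasture and low-glycaemic meals seem to matter less, though evidence is limited. Sample before grain or lush grazing. Syrup-based tests have not been examined for this effect, so draw beforehand there too.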